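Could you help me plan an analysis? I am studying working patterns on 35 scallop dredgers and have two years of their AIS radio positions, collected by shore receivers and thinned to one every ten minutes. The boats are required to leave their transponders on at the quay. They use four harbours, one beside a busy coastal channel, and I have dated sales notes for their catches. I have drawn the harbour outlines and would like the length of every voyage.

Begin by tabulating silences and where they fall, because a rule to transmit does not guarantee quayside records. If a whole visit goes unrecorded, your outlines will join two voyages, and flagging the gap won't separate them. If silences near harbours are negligible, use the outlines. Otherwise, proceed as follows.

Remove positions implying impossible speeds. Give each harbour its own zone, up to about 10 nautical miles, and shrink it beside the channel or wherever boats dredge.

For each silence, calculate spare time = gap − (d1 + d2)/v, using distances to harbour before and after it and steaming speed v. Split where a boat vanishes inbound, returns outbound and had time to unload. Beside the channel, also use speed to distinguish stopping from passing. Confirm calls against sales notes, rejecting unreachable harbours.

Extend every voyage to the quay, adding distance divided by speed for small zones, or the mean transit from complete tracks, by harbour and direction, for large ones.

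Thresholds are local, so tune yours on voyages with known times, and inspect unusually long ones.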